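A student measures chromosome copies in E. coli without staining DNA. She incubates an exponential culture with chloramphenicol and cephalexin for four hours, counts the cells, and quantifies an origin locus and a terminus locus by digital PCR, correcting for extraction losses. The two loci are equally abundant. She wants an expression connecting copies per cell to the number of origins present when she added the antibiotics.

Let f(n) be the fraction of cells that initially carry n origins. The desired mean is O = Σ n·f(n).

With division blocked and all forks completed, each origin ends up in one chromosome. Now suppose a fraction p(n) of each class initiates once more after treatment. Those cells finish with 2n chromosomes, so the measured mean is

M = Σ f(n)[n(1 − p(n)) + 2n·p(n)] = O + Σ n·f(n)·p(n).

The last term cannot be negative, which makes M an upper bound on O. Every finished chromosome has one origin and one terminus, so equal locus counts reveal nothing about p(n). Neither would sharp cytometry peaks.

To approach O, she must shrink p(n). Chloramphenicol arrests translation almost instantly, yet leaves initiation running longer than rifampicin does, potentially adding around a quarter to M. She should therefore repeat the incubation with 300 µg/ml rifampicin and 36 µg/ml cephalexin, although even rifampicin may not make p(n) zero.

The difference has not appeared consistently across laboratories. She can estimate her own excess from a split culture as M(chloramphenicol)/M(rifampicin) − 1.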